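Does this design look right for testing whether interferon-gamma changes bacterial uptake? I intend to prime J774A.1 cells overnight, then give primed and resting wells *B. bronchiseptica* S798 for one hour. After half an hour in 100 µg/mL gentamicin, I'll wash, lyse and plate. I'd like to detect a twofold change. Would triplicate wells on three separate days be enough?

Sort out the antibiotic first, because replication won't remove a background of living extracellular bacteria. Informal experience puts the dose for a complete half-hour kill of S798 near 1 mg/mL, ten times yours. Without centrifugation, expect unprimed cells to return about one bacterium per ten thousand added, so slight survival outside could hide your twofold change.

Put a well's worth of bacteria into assay medium alone with 0, 0.1, 0.3 or 1 mg/mL gentamicin. After half an hour, wash and plate each whole sample. You want growth without the drug and none with it.

For the infection, skip spinning and stay at about 100 bacteria per cell or fewer. Before lysis, compare lactate dehydrogenase (LDH) release with uninfected wells, both primed and resting. Damaged cells let gentamicin in, which would look like reduced uptake.

Does this guarantee a true count? No. Bacteria stuck to cells might still survive, and it's unknown whether 1 mg/mL spares everything inside. Run the priming comparison at the lowest dose giving blank plates, provided LDH stays near baseline in both groups.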